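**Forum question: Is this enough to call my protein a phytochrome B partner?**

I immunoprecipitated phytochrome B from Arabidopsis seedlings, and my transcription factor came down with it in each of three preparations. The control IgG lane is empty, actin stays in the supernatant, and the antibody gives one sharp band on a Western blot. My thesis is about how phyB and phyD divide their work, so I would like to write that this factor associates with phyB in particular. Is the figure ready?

**Best answer**

A partner band appears when anything the antibody catches carries that partner along. Folded phyD could be caught even if the antibody ignores denatured phyD on a blot, and your IgG and actin controls would still look perfect.

The key experiment is an identical pulldown from phyB null seedlings alongside wild type. Compare the antibody's target region across the phytochromes and get selective detection antibodies for phyD and any other close match. Blot input, IgG and IP for these, phyB and your factor, using duplicate membranes for overlapping bands. Include phyD even if the input looks blank, since beads concentrate it.

If phyD and the factor remain in the mutant input but vanish from its IP, recovery depends on phyB. If both persist above IgG, the antibody cross-reacts and the assignment is unresolved, although phyB may still be a partner. Compare phyD between inputs too, because an increase in the mutant could exaggerate its normal contribution. You can then settle the question with another antibody that passes the null pulldown.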